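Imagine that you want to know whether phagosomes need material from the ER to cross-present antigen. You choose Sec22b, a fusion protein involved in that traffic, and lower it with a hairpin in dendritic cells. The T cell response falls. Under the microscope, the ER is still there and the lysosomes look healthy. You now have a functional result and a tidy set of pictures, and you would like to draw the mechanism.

Those pictures can vouch only for the compartments you labelled. Dendritic cells also have storage endosomes, identified by syntaxin 6 and insulin-regulated aminopeptidase, or IRAP, and your hairpin may have removed nearly all of them. Think of these endosomes as a brake on phagosome maturation. Take IRAP away and antigen is destroyed sooner, a peptide-trimming step is lost, and T cells respond less. All of that happens with ER proteins still reaching the phagosome.

So put IRAP and syntaxin 6 antibodies beside your Sec22b antibody. Take at least ten confocal planes, avoid saturation, and leave the settings alone between samples. Now make each cell a dot, with mean Sec22b on the horizontal axis and mean marker intensity on the vertical. Because cells silence unequally, you get a titration for free.

Do both markers sink as Sec22b runs out? Then measure maturation and ER delivery separately before drawing your arrow. If both stay normal, this explanation is unlikely. Remember, too, that it remains a candidate, based on one hairpin in mouse cells. A rescue or knockout is how you check specificity.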